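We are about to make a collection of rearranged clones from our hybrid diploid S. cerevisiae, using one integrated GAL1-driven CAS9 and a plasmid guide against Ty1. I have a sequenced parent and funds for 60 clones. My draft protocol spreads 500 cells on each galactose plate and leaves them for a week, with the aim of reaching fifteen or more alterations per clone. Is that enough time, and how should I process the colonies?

More time is unlikely to get you to fifteen. Plan on about three per clone, aneuploidy excluded, whether you induce for hours or days. Survivors of long induction have mostly lost CAS9, probably through the cutting itself, which would halt them after a few changes. At roughly 0.1% survival, many of your plates would also be empty.

1. Give two to four hours of galactose, followed by glucose. Most cells should live.
2. If you also want the week-long plates, spread about 500,000 cells on each. Test the colonies for CAS9 and retain those without it, since they still carry rearrangements. Record the event that removed it apart from the rest, because you selected for it.
3. Cure the guide plasmid before analysis, as expression leaks on glucose.
4. Sequence a small batch first. Treat a terminal deletion paired with a terminal duplication as one candidate rearrangement, and confirm it with long reads or chromosome gels.

My estimates rest on little data, so let that first batch set your expectations for the remainder.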